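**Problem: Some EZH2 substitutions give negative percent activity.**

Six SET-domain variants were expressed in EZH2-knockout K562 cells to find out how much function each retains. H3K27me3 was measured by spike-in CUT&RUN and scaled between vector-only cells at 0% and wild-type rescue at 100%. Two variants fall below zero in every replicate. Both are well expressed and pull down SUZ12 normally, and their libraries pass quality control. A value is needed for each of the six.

**Solution:** Reset zero to cells rescued with catalytically dead EZH2, such as Y731F, confirming matched expression and assembly. Rerun the arms together and score each replicate as 100 × (variant − dead)/(wild type − dead).

EZH1 protein can climb after knockout and subside when even inactive EZH2 returns. Vector-only cells thus appear to contain extra methylation capacity, and subtracting their signal can push weak variants negative without any special dominant-negative effect. This explanation rests on correlation in a single line, so blot EZH1 and report where vector-only cells fall on the new scale.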